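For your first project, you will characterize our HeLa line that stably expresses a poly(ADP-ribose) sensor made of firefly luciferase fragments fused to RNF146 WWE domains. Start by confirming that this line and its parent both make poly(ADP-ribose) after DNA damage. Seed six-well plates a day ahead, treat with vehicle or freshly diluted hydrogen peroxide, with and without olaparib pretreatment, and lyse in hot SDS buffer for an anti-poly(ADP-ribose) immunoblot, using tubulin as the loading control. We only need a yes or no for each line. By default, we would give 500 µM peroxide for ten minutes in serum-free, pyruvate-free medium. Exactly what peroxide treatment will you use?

For the default to give us a yes or no, enough peroxide has to reach the cells, polymer has to be present when we lyse, and the blot has to report it in both lines. Fresh dilution and medium without serum or pyruvate remove the usual ways of losing peroxide. The cells will consume some, but 500 µM is ample to cause strand breaks in HeLa. PARP1 responds within minutes, so ten minutes falls in the usual window for detecting polymer, well before apoptosis or substantial cell loss. Hot SDS then stops both synthesis and degradation by PARG.

Our least secure assumption is that the sensor line behaves like its parent. WWE domains bind within poly(ADP-ribose) chains, so an abundant sensor could coat the polymer and hide it from the antibody, making a competent line look negative. But we denature the sample and run it on a gel, which breaks that noncovalent interaction. Could the sensor instead send modified PARP1 for destruction, as RNF146 does with its substrates? That needs the RING domain, and our construct uses only the WWE domains. It might shield chains from PARG in the living cell, but that would strengthen or prolong the signal, which still gives us a yes. Such a difference would matter if we were comparing amounts or kinetics, and we are not.

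A false yes is also covered. Vehicle shows us the background, and loss of the induced high-molecular-weight smear with olaparib ties it to PARP activity. Tubulin runs below most of that smear and is adequate for a qualitative comparison.

None of these risks is large enough to justify a dose series or time course. We will use 500 µM freshly diluted hydrogen peroxide for ten minutes at 37°C in serum-free, pyruvate-free medium, keeping olaparib present in the pretreated wells, and lyse straight away as planned.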